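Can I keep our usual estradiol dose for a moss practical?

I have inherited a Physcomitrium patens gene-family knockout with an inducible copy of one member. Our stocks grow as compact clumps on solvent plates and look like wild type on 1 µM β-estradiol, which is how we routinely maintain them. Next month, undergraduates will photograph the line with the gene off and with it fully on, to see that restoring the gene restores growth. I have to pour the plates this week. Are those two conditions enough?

Yes, pour solvent-only plates and 1 µM plates. Put the same amount of solvent in both, add the hormone once the agar has cooled enough to handle, and give each plate a spot of wild type for comparison. Start with small pieces of tissue and allow time for new growth, because material taken from induced stocks will not lose its rescued appearance immediately.

Dose spacing becomes a concern with XVE/LexA when you want to know which processes recover with a little activity and which need more. Those transitions can all be packed below 1 nM, about a doubling apart. You would then sample closely from 0.02 to 1 nM, retain a 1 µM plate, and judge the thresholds by morphology.

Your class is comparing only off with fully on, so there are no intermediate thresholds to miss. Some constructs overexpress enough to disrupt growth, but your routine cultures already show that this line grows normally at the intended dose. The students can read the difference as ordinary complementation.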